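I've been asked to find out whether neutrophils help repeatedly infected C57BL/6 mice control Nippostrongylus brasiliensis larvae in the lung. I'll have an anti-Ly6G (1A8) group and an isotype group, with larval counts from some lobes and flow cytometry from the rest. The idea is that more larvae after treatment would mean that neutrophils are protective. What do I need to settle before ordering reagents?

These lungs will be full of eosinophils, which 1A8 can lower in some settings. I don't know whether that happens with worms, so confirming neutrophil loss won't be enough. I'll compare absolute eosinophil numbers between groups, gating CD11b-positive, Siglec-F-positive, CD11c-low cells with high side scatter. I'll ignore Ly6G, since excluding it could hide some. If numbers hold, I can read the larval counts normally. If they fall, I'll add anti-CCR3 and its isotype, check for intact neutrophils and at least equal eosinophil loss, and credit neutrophils if only 1A8 raises larval counts.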